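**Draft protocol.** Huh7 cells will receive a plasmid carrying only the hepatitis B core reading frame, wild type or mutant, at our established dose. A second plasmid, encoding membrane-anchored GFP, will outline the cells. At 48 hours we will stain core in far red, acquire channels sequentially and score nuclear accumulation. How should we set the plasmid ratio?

**Comments.** Bleed-through is the obvious concern, but your well-separated dyes are imaged sequentially.

Cotransfection also raises the question of excess, which can blur distinctions between locations. In organoids, prolonged production of the messenger cAMP alters cell fate from either cilia or cytosol, possibly by overrunning their separation. For core, the recognised trouble is added polymerase, which tends to retain it in the cytoplasm and is therefore kept below 1:5. That requires polymerase, and neither of your plasmids makes any. Ordinary marker dosing applies.

1. Use enough GFP plasmid for clear outlines, such as one part to three of core.
2. Give wild type and mutant the same mix.
3. Fix and stain them together, run your usual expression blot, and score against wild type.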